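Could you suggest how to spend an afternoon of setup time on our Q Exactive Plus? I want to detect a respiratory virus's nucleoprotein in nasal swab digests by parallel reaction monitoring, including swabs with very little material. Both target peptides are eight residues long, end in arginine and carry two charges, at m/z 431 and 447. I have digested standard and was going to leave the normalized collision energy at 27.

Switch to direct collision energy and inject your standard at 10, the lowest the instrument allows. Repeat at 12, 14 and upward, stopping once fragment signal clearly drops. Peptides like yours usually peak at 10-12 on the Plus. Your normalized setting converts to about 21, so fine-tuning around it would leave you short of signal for weak swabs. If 10 wins, as it often does, note that the maximum is at the instrument limit. Confirm that the fragments are clean in swab digest, then give each peptide the energy with its strongest clean response.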